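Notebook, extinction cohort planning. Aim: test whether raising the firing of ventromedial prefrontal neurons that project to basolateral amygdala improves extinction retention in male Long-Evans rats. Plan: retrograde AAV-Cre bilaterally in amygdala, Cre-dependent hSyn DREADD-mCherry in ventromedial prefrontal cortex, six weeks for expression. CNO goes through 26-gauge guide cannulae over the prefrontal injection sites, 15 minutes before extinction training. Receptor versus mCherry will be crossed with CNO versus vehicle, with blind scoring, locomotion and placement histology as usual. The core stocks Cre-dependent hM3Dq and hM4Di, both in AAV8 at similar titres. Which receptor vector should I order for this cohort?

I need these projection neurons to fire more during extinction training, so the choice depends on what each receptor does in the cells that end up expressing it. hM3Dq couples to Gq and generally depolarises cortical pyramidal neurons, whereas hM4Di couples to Gi and reduces excitability and transmitter release. Is there anything in this arrangement that would reverse that logic?

Cre will travel back from amygdala terminals to several input regions, but the receptor vector goes only into prefrontal cortex. The cells receiving both should be overwhelmingly glutamatergic projection neurons. Although hSyn also works in local interneurons, those should lack Cre, so I won't be directly driving an inhibitory population that silences my target. Any feedforward inhibition recruited in the amygdala is a downstream consequence of the firing I want to test.

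Then there is the drug route. Infusing CNO into cortex largely bypasses the peripheral conversion to clozapine that contributes to its systemic effects. However, CNO is itself an agonist at these receptors, and the cannulae get around its poor brain entry. It will arrive at the cell bodies, where depolarisation can produce spikes, and fifteen minutes is a sensible lead time. Off-target drug effects are covered by the mCherry animals given CNO, while cannula damage and infusion stress are shared by all four groups.

Spread along the cannula track could matter, since prelimbic neurons tend to support fear expression while infralimbic neurons support extinction. That depends on where the receptor is expressed and where the tips sit, both of which my histology will show, and it gives me no reason to prefer inhibition. The labelled cells may also have collaterals elsewhere, but my question concerns the firing of neurons that project to amygdala, so activating them whole fits the aim.

I'll order the Cre-dependent AAV8 hSyn hM3Dq-mCherry and run the cohort as planned. Whether retention improves is open, but I'm confident this is the right receptor to find out.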